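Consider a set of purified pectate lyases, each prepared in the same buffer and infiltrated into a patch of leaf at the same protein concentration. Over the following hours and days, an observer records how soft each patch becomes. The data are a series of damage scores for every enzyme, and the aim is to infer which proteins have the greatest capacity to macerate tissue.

Softening follows pectin cleavage. Before the response saturates, a rough model is D = c × t × k × f(pH) + B. Here D is damage, c is concentration, t is time, k is macerating strength at the optimum, f is the fraction of peak activity retained, and B is buffer injury.

A shared buffer equalizes B, but each enzyme has its own f, anywhere from nearly zero to one. The scores therefore rank k × f. An enzyme twice as strong as its rival, running at a tenth of its peak, looks fivefold weaker if the rival is at its optimum.

To recover k, bring every f near one. Measure polygalacturonate cleavage at 235 nm over pH 3.8 to 10, then dialyze each enzyme into phosphate-free buffer at its maximum. Because B now varies, infiltrate each final dialysate alongside and discount its damage. With concentration, calcium and time equal, what remains reflects k.

This model is only a guide, and direct leaf evidence is slight. Check it by infiltrating in both individual and shared buffers.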